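Reading quickly, I'd take the failure of an alanine mutant of phospholipase D1 to respond to stimulation as proof that it needs the missing phosphorylation site. But that substitution reportedly kills resting activity too, for unknown reasons. Glutamine removes the site and leaves the enzyme working.

Likewise, silencing Sec22b to interrupt one transport route in immune cells can also deplete endosomes that help display antigens, perhaps by misdirecting their cargo. Poor display may then be blamed too heavily on the targeted route. Both tools remove more than their labels say.

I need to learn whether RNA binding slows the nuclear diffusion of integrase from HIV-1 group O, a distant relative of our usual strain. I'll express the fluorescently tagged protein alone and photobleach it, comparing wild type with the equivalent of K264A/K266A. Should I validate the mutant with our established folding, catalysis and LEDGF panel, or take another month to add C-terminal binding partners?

I too would be trusting a label. In the usual strain, these residues bind INI1/SMARCB1 as well as RNA, and both K264A/K266A and R269A/K273A impair the pair similarly, unseen by that panel. I suspect the same in group O, so faster diffusion could make me overrate RNA as the anchor. Unlike the phospholipase, integrase offers no known clean substitution.

I'll take the month. Using wild-type and mutant domains, I'll measure binding to INI1 residues 183–304 and TAR RNA in about 100 mM NaCl, then confirm by full-length pull-down. If wild type binds both and the mutant loses both, I'll assign any mobility change to the surface and leave the partner open.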